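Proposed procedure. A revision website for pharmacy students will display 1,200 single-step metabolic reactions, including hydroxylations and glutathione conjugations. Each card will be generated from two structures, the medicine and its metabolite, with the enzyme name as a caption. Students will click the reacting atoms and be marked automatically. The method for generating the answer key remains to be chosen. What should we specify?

Comments. The key must be deduced from two snapshots, and the second includes parts missing from the first. An automatic comparison can mistake a new part for an old one that has moved, and so flag places where nothing happened.

On these cards, incoming oxygen or glutathione has no drawn source. A mapper that fills those groups with the medicine's own atoms would put false sites in the key, and students who answered correctly would lose marks.

Name the mapper explicitly. RXNMapper is exactly right on roughly half of such pairs, probably because of this confusion, whereas maximum common substructure (MCS) alignment and LocalMapper each manage about two-thirds. The evidence is limited, and neither rate is good enough for marking without further work.

1. Standardise charges and tautomers, then align by MCS.
2. Detect glutathione conjugates first, and mark the atom receiving sulfur.
3. For other additions, mark the atom gaining a neighbour, and accept symmetry equivalents.
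4. Have a lecturer review the remaining reactions and about 140 random cards, passing only exact answers.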